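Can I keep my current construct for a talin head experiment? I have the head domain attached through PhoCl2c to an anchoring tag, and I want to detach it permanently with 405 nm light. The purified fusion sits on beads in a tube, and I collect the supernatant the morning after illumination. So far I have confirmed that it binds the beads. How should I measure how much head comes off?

Yes, keep it. The trouble with PhoCl2c comes when you rely on tension to disconnect a protein within seconds or minutes inside a cell, a job better given to AsLOV2-Zdk2. Your fusion has all night to dissociate, and you measure the released material directly.

Illuminate as planned, incubate and pellet the beads. Run equivalent portions of supernatant and beads on a gel, then divide the amount of free head by the total amount of head. Include an unlit tube to measure leakage, and try several exposures to find an adequate yield.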